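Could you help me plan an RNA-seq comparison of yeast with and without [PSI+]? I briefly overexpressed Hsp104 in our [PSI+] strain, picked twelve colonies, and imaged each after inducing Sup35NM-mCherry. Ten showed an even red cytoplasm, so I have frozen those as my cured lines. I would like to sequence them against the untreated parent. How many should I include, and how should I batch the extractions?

Your cured lines were identified with mCherry alone, so they may still carry the prion. Sup35NM-mCherry usually looks diffuse even in [PSI+] cells, probably because cleavage releases soluble fragments that still fluoresce. You could end up sequencing [PSI+] against [PSI+].

Rescore all twelve with Sup35NM-GFP, inducing the parent and a known [psi-][pin-] strain identically. Accept a diffuse clone only if the parent shows clear foci, and confirm that it lacks SDS-resistant Sup35 on a semi-denaturing agarose gel. Then sequence at least three verified clones, with parental cultures in every extraction batch.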